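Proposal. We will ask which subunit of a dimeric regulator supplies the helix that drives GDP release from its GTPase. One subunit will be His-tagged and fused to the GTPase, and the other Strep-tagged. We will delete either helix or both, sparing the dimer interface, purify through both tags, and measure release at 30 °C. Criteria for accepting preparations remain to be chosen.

Review. Your components stay together, free to rearrange, between collection and measurement, and what was collected can dwindle meanwhile. Sole semen loses motility within minutes if left undiluted, probably because accompanying urine activates it early.

Here, deleting the fused subunit's helix can release the other subunit despite the intact dimer interface. It then forms wild-type homodimers, which may restore release and make the crucial helix look dispensable.

Passing both columns is therefore too weak a criterion. Pool only early, stoichiometric fractions from the second column, gel-filter cold and assay promptly. Require every construct to remain one species of the correct mass by size exclusion with multiangle light scattering at 30 °C. Infer dispensability from normal activity only for those that do.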